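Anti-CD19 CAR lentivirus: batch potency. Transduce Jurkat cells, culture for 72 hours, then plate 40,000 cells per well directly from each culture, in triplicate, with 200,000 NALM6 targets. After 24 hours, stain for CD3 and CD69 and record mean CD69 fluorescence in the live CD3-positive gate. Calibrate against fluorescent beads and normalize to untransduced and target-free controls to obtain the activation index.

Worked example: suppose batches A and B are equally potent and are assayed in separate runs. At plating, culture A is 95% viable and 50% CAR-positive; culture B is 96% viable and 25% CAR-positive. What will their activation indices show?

Culture A contains twice the proportion of CAR-positive cells, and nothing in the plating or gating corrects for this. Each A well receives 20,000 cells able to recognize CD19, whereas each B well receives 10,000. Jurkat cells express CD3 whether or not they carry the CAR, so the recorded mean averages responders with bystanders. The one-point difference in viability is negligible, particularly as dead cells are gated out.

With targets in excess, CAR-positive cells should be stimulated about equally in both runs. For illustration, suppose their CD69 fluorescence rises to 21 times baseline while CAR-negative cells stay at baseline. The index for A is then (0.50 × 21) + (0.50 × 1) = 11, and the index for B is (0.25 × 21) + (0.75 × 1) = 6. Whatever the true response per cell, B gives about half of A's signal above baseline.

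The controls do not remove this difference. Beads correct for instrument variation, and the untransduced and target-free wells correct for background, but none accounts for the fraction of cells able to respond. Triplicates simply reproduce the gap.

Batch B will therefore appear roughly half as potent as A, although the batches are equivalent. Lower transduction at a matched dose in the same run could indicate a weaker vector, but across separate runs it can also reflect cell condition, dosing or handling.

To compare batches, add a CAR stain or transduction marker and report CD69 within the transduced gate, bearing in mind that surface CAR can fall after target engagement. Alternatively, dilute the cultures with untransduced Jurkat cells to the same CAR-positive percentage before plating. Report transducing titre separately, and include a reference batch at matched doses in every run. With both cultures adjusted to 25% CAR-positive, A and B should give similar indices.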